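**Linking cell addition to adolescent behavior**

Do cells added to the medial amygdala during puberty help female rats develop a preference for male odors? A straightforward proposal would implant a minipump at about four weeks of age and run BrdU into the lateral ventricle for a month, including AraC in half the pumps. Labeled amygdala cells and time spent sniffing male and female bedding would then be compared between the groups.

This proposal risks two false negatives. Even a month of ventricular BrdU labels few or no cells so far laterally, and ventricular AraC has little if any effect on medial amygdala counts. The region could thus appear to gain no cells, or to have no use for them.

Labeling should instead be systemic. Every group receives one intraperitoneal BrdU injection daily during treatment, conventionally 50–200 mg/kg, at the lowest dose that permits reliable counting and normal growth.

The decisive step is a preliminary test of suppression in a few AraC and vehicle animals, matched to the main study in age, dose and duration. The quantity 1 − (mean AraC count ÷ mean vehicle count) is calculated for the amygdala and for a periventricular positive control. Failure in both directs attention to the pump, dose and sample size. Suppression in the control alone disqualifies the regimen, and local infusion becomes the first alternative to test. Odor preference should be interpreted only after a reduction has been demonstrated in the amygdala itself.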